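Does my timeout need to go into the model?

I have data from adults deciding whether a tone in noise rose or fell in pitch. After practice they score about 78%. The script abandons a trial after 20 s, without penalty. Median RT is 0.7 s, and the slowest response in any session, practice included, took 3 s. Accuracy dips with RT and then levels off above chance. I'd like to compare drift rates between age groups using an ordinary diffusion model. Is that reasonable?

Yes, go ahead with fixed bounds and across-trial drift variability.

A timeout matters when it is close enough to natural response times for people to learn it and pace themselves against it. Then, penalty or no penalty, they may commit on steadily thinner evidence. You would see hardly any omissions and accuracy running down to about chance at the limit, even for easy stimuli. A model that only chopped off slow trials would overstate late accuracy.

Your limit is 20 s, and nobody went beyond 3 s. Your listeners never came near it, which is enough to explain the absence of omissions. There is no reason to force the curve to 50% or to extrapolate across 17 empty seconds. A dip followed by a plateau is what drift variability produces, since trials with weak drift tend to be slower and less accurate.

Fit drift, drift variability, boundary separation and nondecision time for each listener, then compare the drift estimates between groups. The literature is divided over when bounds stay constant, so do the routine check of plotting predicted RT quantiles and slow-trial accuracy against your data.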